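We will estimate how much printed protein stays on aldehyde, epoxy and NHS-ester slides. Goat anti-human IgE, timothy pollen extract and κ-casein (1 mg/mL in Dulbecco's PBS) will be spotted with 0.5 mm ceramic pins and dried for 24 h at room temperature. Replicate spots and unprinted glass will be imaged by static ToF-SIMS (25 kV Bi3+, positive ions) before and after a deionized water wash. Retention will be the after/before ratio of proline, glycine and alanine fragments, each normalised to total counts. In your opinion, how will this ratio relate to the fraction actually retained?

At first sight, a ratio of 0.5 would mean that half the protein stayed. However, static ToF-SIMS samples only the outer nanometre or two, while a dried spot is much thicker. Washing could remove most of the protein and leave a bound monolayer giving a similar signal. The deposit also contains roughly ten times more salt than protein by mass. Salt masks protein, alters ion yields and inflates total counts, so removing it raises the normalised amino acid signals.

The ratio will therefore probably overstate retention substantially, and may exceed one. It can indicate that protein remains, but measuring the fraction requires a whole-deposit method, such as counting radiolabelled protein before and after washing.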